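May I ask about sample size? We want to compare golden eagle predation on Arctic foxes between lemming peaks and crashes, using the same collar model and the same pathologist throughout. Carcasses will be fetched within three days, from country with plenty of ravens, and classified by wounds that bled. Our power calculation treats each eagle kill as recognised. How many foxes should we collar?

Differences between examiners won't trouble you, with one pathologist doing everything.

However, your calculation assumes that an event stays recognisable until someone looks. If its traces are being erased meanwhile, you get fewer cases than planned, and unequal erasure can imitate a difference between groups.

Feeding birds can remove a fox's wounds within hours. You'll tend to have less power than you think, and if carcasses are eaten more thoroughly in crashes, predation could falsely appear lower then.

There is no dependable correction factor, so calculate numbers over a range of detection rates, and improve detection before buying collars. Have every mouth opened before the head is handled further, because feathers may remain from what was presumably a bite at the attacker. Get them identified. Skin the upper neck and shoulders for hemorrhagic talon punctures even when the skull is undamaged, and treat severed ribs as feeding, possibly by eagles. Plan two analyses, one of wound-confirmed kills and one adding probable kills, which have eagle feathers in the mouth and no sign of another killer.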